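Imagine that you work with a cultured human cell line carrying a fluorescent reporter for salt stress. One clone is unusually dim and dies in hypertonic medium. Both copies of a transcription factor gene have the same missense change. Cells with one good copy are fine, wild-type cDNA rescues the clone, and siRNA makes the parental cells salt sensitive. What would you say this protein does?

Most of you will say that it activates, and that the clone has lost it. But picture a protein that keeps genes off until a kinase tells it to turn them on. Now make it deaf to the kinase. The cells go dim. Normal protein may displace it, so you get recessiveness and rescue. And siRNA kills salted parental cells because they cannot mount a response.

How do we tell these stories apart? Put the siRNA into the dim clone. Run parental cells and nontargeting controls beside it, and check depletion on a blot. Removing a useless protein should restore nothing. Removing a stuck repressor brings the fluorescence back. Watch the reporter, because survival will climb only toward that of a knockout.

Next, make two independent knockouts and measure several native targets against parental cells, with and without salt. Missing induction reveals the activating role. If knocking out the factor also lifts low basal expression in kinase-null cells, you have exposed the repressing role.

The precedent here is one worm gene, so I cannot tell you how often this happens. Test your own clone.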